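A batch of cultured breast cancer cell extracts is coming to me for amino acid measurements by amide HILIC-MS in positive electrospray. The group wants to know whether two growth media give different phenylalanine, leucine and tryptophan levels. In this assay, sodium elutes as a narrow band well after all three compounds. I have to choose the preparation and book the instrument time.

Normally I would precipitate, spin and inject, and the weakness of that routine is that it leaves sodium in the extract to suppress whatever elutes with it. I should think about whether that matters here.

It matters in human plasma on an amide column, where cation-exchange cleanup strengthens most protonated signals, especially around the sodium and potassium bands. There I would judge removal by the cluster peak, which falls more than tenfold. I would keep the cleanup for gains in my targets, even though most amino acids eluting after sodium also gain [M+2Na−H]⁺ area.

But these are cancer cell extracts with a narrow sodium band, and all three of my targets are off the column before it arrives. They have no sodium suppression to be rescued from. A cartridge would add handling and introduce plasticizers that elute early, in the part of the run I care about.

I will skip desalting, prepare the batch by precipitation, and compare the two media using the usual [M+H]⁺ areas.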